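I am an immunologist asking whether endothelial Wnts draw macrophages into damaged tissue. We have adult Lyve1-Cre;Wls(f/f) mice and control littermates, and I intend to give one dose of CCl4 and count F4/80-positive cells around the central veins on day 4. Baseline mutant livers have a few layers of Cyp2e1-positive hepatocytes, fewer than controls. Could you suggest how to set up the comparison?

Most people would first divide macrophage counts by Cyp2e1-positive area, assuming that a smaller band yields a proportionally smaller wound. Your mutants, however, may have no detectable wound despite that staining. Absent macrophages would then look like failed recruitment when there was nothing to clear. Other zonation mutants show reduced or unchanged injury, so damage must be measured in each line.

1. Run a small pilot comparing day 2 ALT/AST and necrosis with dosed controls and vehicle-treated mutants. Expect your mutants to resemble the vehicle group. Add an earlier bleed, since the evidence for protection is limited and brief injury remains possible.
2. For the recruitment question, switch to Cdh5-CreERT2;Wls(f/f). Give CCl4 first, then tamoxifen on three consecutive days, so that the liver is normally zonated when injured.
3. Treat Cre-only controls identically, and include both genotypes without CCl4.
4. Verify comparable day 2 enzyme rises and histological damage before interpreting macrophage counts on days 3–5.

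If the starting injuries differ, you cannot attribute a smaller infiltrate to recruitment alone.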